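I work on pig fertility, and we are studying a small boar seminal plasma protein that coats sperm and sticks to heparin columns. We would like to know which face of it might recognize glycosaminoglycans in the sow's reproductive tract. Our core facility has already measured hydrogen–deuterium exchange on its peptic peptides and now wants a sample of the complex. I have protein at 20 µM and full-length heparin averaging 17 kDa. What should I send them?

Exchange differences arise whenever backbone amides become protected, whether by ligand binding, folding or neighboring proteins. Full-length heparin can draw several proteins together, so the customary saturating mixture, or even an equimolar one, may appear protected throughout and yield few usable peptides.

Send a sample with five protein molecules for every chain, plus a 2:1 sample and protein alone. Heparin in mg/mL equals µM protein × kDa per chain / (1000 × ratio), so your mixtures need 0.068 and 0.17 mg/mL.

Check binding by gel filtration in the facility's labeling buffer. Then request a deuterated pilot that includes 30 seconds or less, with coverage, uptake and isotope patterns reviewed for each sample. Continue with the least heparin that reliably gives a confined footprint and good coverage. Cut back if protection spreads everywhere, and add a little if there is none.

A basic patch that responds first and strengthens at 2:1 is your best candidate for mutagenesis, although silent regions could also bind. Reports on this approach are mixed, so have the facility repeat the chosen condition.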